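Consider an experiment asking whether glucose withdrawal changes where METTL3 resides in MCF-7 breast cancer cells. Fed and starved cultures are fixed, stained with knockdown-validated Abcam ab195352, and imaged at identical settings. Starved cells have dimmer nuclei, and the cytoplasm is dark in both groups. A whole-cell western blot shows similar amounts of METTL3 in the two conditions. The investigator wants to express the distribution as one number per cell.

The nuclei have lost signal that appears nowhere else, although total protein is unchanged. This should direct attention to the antibody. In fixed cells, ab195352 stains nuclear METTL3 well but largely misses the cytoplasmic pool, so relocation can resemble nuclear loss. It detects both pools after denaturation on a blot. Epitope masking might explain the difference, but remains unproven. Knockdown validation offers no protection, because it establishes only that the visible signal is METTL3.

No analysis can recover the missing signal. The staining must be repeated as follows.

1. Replace the primary antibody with Proteintech 15073-1-AP, which also stains cytoplasmic METTL3. Select the dilution that best distinguishes control from METTL3-depleted cells in each compartment, since nonspecific haze resembles cytoplasmic protein.
2. Include cells expected to contain cytoplasmic METTL3. In breast cancer cells, 24 hours with 5 mM aspirin and 3 mM nicotinamide can provide this control.
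3. Prepare whole-cell, nuclear and cytoplasmic lysates from every condition. Blot for METTL3 and for purity markers such as lamin B1 and tubulin.
4. If feasible, express tagged METTL3 in depleted cells and verify that tag and METTL3 staining shift together under the same fixation.
5. Once cytoplasmic staining is evident in the positive control, compute (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) for each cell. Present the two intensities alongside the ratio.

Images and fractions should change in the same direction, though their numerical ratios may differ. A gain in clean cytoplasmic fractions with no gain in staining means the antibody is still in doubt. A laboratory limited to ab195352 should answer the question by blotting fractions.

This guidance derives from a single laboratory, and whether other fixatives or antigen retrieval would help is unknown. Each new lot or cell type therefore needs the controls above.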